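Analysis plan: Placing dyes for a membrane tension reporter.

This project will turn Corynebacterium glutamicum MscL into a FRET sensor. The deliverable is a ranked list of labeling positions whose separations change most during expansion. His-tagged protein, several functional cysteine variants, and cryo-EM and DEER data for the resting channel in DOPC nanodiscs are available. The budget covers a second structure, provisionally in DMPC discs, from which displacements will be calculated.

The ranking depends on the second structure actually being expanded. DMPC could simply supply another closed map, leaving us to rank noise. Although thin bulk bilayers favor flattening, in nanodiscs it is long, saturated DSPC that expands E. coli MscL. We will therefore substitute DSPC and verify its effect, which is unestablished for other channels.

**Preparation.** Confirm that MSP1D1 leaves space for several rings of lipid. Solubilize DSPC in buffer containing 20 mM cholate and 0.05% DDM, and mix channel, untagged scaffold and lipid at about 1:1:80 by moles. Hold for 40 minutes at room temperature, treat with adsorbent beads at 4 °C overnight, and capture on nickel resin. Process DOPC alongside it. Avoid warming toward the 55 °C transition or topping up lipid, as a precaution based on the unproven idea that lipid shortage supplies the tension.

**Decision point.** Acquire DEER data from a moving helix, applying power scaling and allowing for two distances per pentamer state. Scale the observed distribution P and the closed simulation Q to unit sum. Compute the overlap Σ√(PQ) and the earth mover's distance Σ|F_P − F_Q|Δr, where F denotes cumulative probability and Δr the bin spacing. Proceed only if repeat preparations show smaller overlap and larger distance than DOPC.

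**Structure.** Budget for a large dataset, since few particles may survive sorting. Classify without symmetry initially and retain flattened classes with enlarged pores. Seek corroboration from increased hydrogen-deuterium exchange around the pore mouth.

**Ranking.** Fit whole helices, since side chains are unlikely to be resolved. For each accessible segment, calculate adjacent and nonadjacent subunit separations in both states, and favor large changes near the dye pair's Förster radius. These predictions describe partial expansion in discs, so the finished sensor needs separate calibration under applied tension. DSPC liposomes cannot be assumed to provide a positive control.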